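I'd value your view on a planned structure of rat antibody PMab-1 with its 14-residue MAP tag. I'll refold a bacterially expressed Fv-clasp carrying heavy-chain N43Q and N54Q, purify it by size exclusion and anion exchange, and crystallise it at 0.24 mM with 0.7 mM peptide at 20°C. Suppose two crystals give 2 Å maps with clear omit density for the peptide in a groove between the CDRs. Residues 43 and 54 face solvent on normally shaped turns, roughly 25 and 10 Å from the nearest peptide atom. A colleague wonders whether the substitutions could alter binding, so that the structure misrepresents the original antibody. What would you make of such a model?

The substitutions could matter by changing a peptide contact or reshaping a binding loop. Each adds one methylene group, extending the side chain by roughly 1.3 Å without changing its charge. Direct contacts span about 3 to 4 Å, against distances of 25 and 10 Å here. Residue 54 deserves more attention because it lies in or beside CDR H2, but it faces solvent on a normal turn, giving no sign of a rearrangement. A small affinity change is possible, while a different binding mode is unlikely.

Peptide supply is also sufficient. Filling 0.24 mM of sites leaves about 0.46 mM free. Even a weak dissociation constant of 10 µM would give roughly 98% occupancy, and twofold dilution in the drop would barely change that. This excess could conceal an affinity loss, so the density establishes the pose without demonstrating identical binding strength.

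With clear omit density at 2 Å in two crystals, the model should be accepted as a sound representation of how PMab-1 recognises the MAP tag. Report both substitutions and their distances, and model only the ordered peptide residues. A binding comparison with the parent antibody is needed only to claim unchanged affinity.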